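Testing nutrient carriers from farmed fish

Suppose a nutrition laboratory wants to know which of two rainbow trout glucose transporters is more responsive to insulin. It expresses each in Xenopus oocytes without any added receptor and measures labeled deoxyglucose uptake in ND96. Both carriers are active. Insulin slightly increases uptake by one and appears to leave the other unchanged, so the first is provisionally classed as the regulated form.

That classification is premature. The potassium in ND96, although only 2 mM, can obscure large responses mediated by the frog cell's native receptor, and the apparent winner may change when it is removed.

After expression, rinse the oocytes into ND96 whose KCl has been replaced with equimolar NaCl. Use this solution for both a 30-minute insulin exposure, spanning 50 nM to 1 μM, and the subsequent uptake. Start with 60 minutes of uptake at 25°C, shortening it as needed for linearity. Run normal ND96 alongside, with untreated and water-injected oocytes in each solution.

Subtract background, then express stimulation both as a ratio to basal uptake and as an increment above it. Potassium withdrawal may raise one carrier's baseline more than the other's, making equal increments look like unequal regulation. Before calling either carrier unresponsive, verify Akt phosphorylation.

Support for this approach comes largely from urate transport, so the paired buffers must show whether it helps with these sugar carriers. It cannot serve carriers that need external potassium, and it does not establish their ranking in a living trout.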